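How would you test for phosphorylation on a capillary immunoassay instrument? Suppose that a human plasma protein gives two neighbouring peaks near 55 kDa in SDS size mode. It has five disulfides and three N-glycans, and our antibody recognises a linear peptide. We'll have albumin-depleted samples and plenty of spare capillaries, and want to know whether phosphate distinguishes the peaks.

Any sizing method gives you one migration value for everything attached to the chain. Removing a minor component may therefore go unnoticed beside a major one, which might also hinder the removal itself.

If you simply added phosphatase, the three glycans might preserve both peaks, and you would wrongly favour clipping or O-glycosylation. On slab gels, a glycoprotein doublet can remain after either phosphatase or PNGase F and disappear after both. The evidence is narrow and the explanation uncertain, so for capillaries treat it as a possibility to check.

Build the test around deglycosylated protein, since a control proving phosphatase activity can't address this. Reduce and denature one sample, counter the SDS with nonionic detergent, and prepare four matched reactions: no enzyme, phosphatase, PNGase F, and PNGase F then phosphatase. Leave out phosphatase inhibitors. Overlay the last two traces. If two peaks become one with roughly their total area, phosphorylation probably separates them.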